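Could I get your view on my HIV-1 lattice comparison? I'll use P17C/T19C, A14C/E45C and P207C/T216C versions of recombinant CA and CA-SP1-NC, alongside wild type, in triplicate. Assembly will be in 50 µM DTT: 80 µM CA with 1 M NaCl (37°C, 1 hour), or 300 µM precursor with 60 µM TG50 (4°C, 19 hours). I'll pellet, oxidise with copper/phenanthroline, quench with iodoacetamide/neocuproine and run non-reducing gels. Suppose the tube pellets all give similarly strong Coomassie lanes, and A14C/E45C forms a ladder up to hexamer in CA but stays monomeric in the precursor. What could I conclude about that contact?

The cysteines could in principle prevent precursor assembly, but explaining a missing ladder that way would require nearly all the analysed protein to be unassembled. You are analysing similarly abundant tube pellets, and the same substitutions assemble and crosslink in CA, so that is unlikely.

The oxidation chemistry is less well matched, because NC adds six cysteines that can bind copper or consume oxidant. Pelleting removes most residual DTT, but NC remains. Still, copper acts catalytically, and erasing even the dimer band would require almost complete suppression. Your other pairs test this, since crosslinking above wild type in either precursor mutant would show that the chemistry works.

The samples also differ in salt, temperature and nucleic acid. These could influence which lattice forms, so you cannot assign the difference to cleavage alone.

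Provided that internal control works, you can conclude that residues 14 and 45 of neighbouring subunits are positioned to form a disulfide in CA hexamers but not in these precursor tubes. The likeliest explanation is altered packing or ordering at that N-terminal domain contact. A shift of a few ångströms would suffice, so the interface and hexamers may still exist. Cleaving preassembled precursor with HIV-1 protease and recovering the ladder would link the change to processing.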